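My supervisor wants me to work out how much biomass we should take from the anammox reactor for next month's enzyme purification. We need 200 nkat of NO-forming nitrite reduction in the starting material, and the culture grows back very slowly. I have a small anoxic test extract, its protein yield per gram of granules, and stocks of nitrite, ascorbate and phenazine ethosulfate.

A quick assay on the shaker could understate activity and make me harvest too much. Although mixing ought to clear inhibitory NO, it has been seen to lower rates in anammox extract. I'll rely on headspace, sealing 0.3 mL at 20–40 µg protein per mL in anoxic 20 mL vials and leaving them still for two to four hours. Dividing 200 nkat by the blank-corrected nkat/mg gives the milligrams of protein needed, and my yield converts that to biomass. Evidence on agitation is limited, but I'll shake only if matched vials show a gain.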